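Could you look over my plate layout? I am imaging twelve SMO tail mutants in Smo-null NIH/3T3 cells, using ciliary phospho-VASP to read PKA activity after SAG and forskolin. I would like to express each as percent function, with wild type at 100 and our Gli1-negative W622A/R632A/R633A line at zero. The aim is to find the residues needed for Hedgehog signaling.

Most people would reach for that triple mutant as the zero, but it can suppress phospho-VASP much as wild type does, which would collapse your scale. Set zero with null cells instead, and label the axis "reporter suppression." Add A635S, built to make the pseudosubstrate a real substrate, as your weakly suppressing control. Then measure Gli1 for all twelve mutants, since imaging alone could pass some that cannot signal. Labs have had mixed outcomes here, so try the controls and the triple mutant on a pilot plate first.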